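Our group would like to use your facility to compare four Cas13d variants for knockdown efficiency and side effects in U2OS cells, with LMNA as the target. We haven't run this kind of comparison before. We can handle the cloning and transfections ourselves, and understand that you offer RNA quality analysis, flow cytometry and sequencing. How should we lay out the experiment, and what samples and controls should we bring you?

I'd compare all four variants side by side, screen by qPCR and flow, then sequence the best two. Use one backbone with the same promoter, localization signal and fluorescent marker.

Give each variant two or three LMNA guides and a non-targeting guide, matching target sites but using its own direct repeat. Add untransfected and marker-only cells, and ideally catalytically dead versions with an LMNA guide. An LMNA siRNA helps distinguish the consequences of lamin loss from Cas13d side effects. After a small transfection pilot, run three replicates on separate days, with every condition represented each day.

Harvest at 48 hours. Bring about 1 µg of DNase-treated RNA per sample, at 50 ng/µL or more, on dry ice, keeping some for LMNA qPCR with two reference genes. For flow, bring roughly 200,000 live cells from parallel wells, plus unstained and single-color controls, to measure viability, transfection rate and marker loss. If fewer than about 60% are transfected, consider sorting, although collateral cleavage can dim the marker.

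At similar knockdown, favor variants that lose the least marker signal against their own non-targeting control. Don't rank or exclude variants by RNA quality traces, since one can spare rRNA while disrupting many mRNAs, and a cleaner one can fragment it.

For sequencing, plan on 25 to 30 million stranded mRNA read pairs per sample, comparing each variant with its own non-targeting control. Add spike-in RNA per cell at lysis, because ordinary normalization can hide global RNA loss. Freeze RNA from everything, and sequence all four variants if the budget allows or if marker loss doesn't separate them, as may happen with an endogenous target.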